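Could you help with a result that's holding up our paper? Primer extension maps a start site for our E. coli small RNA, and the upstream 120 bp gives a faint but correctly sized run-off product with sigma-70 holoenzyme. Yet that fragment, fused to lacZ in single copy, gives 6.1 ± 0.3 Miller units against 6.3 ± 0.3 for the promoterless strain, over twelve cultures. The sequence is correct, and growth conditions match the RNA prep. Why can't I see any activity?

Your control may be hiding a weak promoter. An insert can lower background, for example by reducing read-through, so matching the promoterless strain leaves activity unresolved, however many cultures you assay.

To check, change the conserved A at minus 11 to T in the same fusion, inactivating any other promoters facing lacZ too. Assay all three strains together, and confirm that the mutation abolishes the run-off product. A reproducible drop from intact to mutant is your activity.

If there is no drop, consider these:

1. An activator site may be missing. Extend the fusion to 400 or 500 bp upstream.
2. The fusion transcript may be unproductive. End the insert near +5, and confirm that lacZ has its own ribosome binding site and works with a known promoter.
3. Your mapped end may be a processing site. Run 5′ RACE with and without RppH. Enrichment after treatment supports a true start, while equal recovery suggests processing. If so, look for the promoter further upstream, including that of the neighboring gene.

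For the paper, the strongest test is mutating the native minus 10 element and checking by northern blot that the RNA disappears, since run-off assays can reveal promoters that barely fire in cells.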